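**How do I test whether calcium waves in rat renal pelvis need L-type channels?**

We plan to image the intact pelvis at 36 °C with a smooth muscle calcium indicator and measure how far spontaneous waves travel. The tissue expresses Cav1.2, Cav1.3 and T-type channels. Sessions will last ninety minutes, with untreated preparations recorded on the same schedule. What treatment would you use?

**Best answer**

Most people would worry about rundown, but your untreated preparations will reveal that.

The harder problem is that several related proteins could feed one readout. An inhibitor that reaches beyond its target gets everything it suppresses credited to that target. Autophagy researchers meet this when long drug exposures change reporter spot counts even in cells incapable of autophagy, possibly by disturbing other processes.

You would normally reach for a dihydropyridine. If it also blocks T-type channels that support the waves, you will overestimate L-type dependence. These drugs have a separate weakness too: Cav1.3 is less sensitive than Cav1.2, so surviving waves could make you dismiss channels that matter.

In mouse pelvis, 1 µM isradipine abolishes detectable waves, while 1 µM nicardipine spares their frequency and propagation. Either weakness might explain this, and neither explanation has been tested directly. For rat it is a suspicion, which you can check by comparing drugs.

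Divide preparations among nicardipine, isradipine, the selective T-type blocker TTA-A2 and time-matched vehicle. Apply tenfold steps from 1 nM to 10 µM, waiting ten minutes before each five-minute recording. Submicromolar suppression by both dihydropyridines would support L-type dependence. If only isradipine works, report "isradipine-sensitive waves", with Cav1.3 block, T-type block or both as candidates.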